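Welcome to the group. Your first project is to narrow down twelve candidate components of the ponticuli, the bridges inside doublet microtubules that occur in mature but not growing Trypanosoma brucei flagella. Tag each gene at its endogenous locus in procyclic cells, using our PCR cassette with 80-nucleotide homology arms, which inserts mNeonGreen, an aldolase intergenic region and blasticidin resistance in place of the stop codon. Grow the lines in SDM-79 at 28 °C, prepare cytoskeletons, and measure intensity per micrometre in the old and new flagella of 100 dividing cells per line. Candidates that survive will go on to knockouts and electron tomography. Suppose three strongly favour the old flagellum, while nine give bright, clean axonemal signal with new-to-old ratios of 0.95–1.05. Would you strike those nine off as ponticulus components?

The case for striking them is that a protein confined to ponticuli should be scarce in a flagellum that lacks them. That holds if the tagged protein behaves like the native one, and if growing flagella in your tagged lines still lack ponticuli.

Starting at the gene, the long homology arms and clean axonemal signal make mistargeting unlikely. The transcript has changed, though. Your cassette puts the aldolase intergenic region directly after the tag, displacing the gene's own 3′ untranslated region. Trypanosomes transcribe polycistronically and rely heavily on that region to control how much protein is made and when, so the endogenous locus does not guarantee endogenous expression.

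The protein could therefore be present while the new flagellum is growing, when it would normally be scarce. Where would it go? If the doublet must mature before accepting it, it would remain soluble or be degraded, and you would still see a preference for the old flagellum. But if ponticuli appear late simply because their components are supplied late, it could enter the new doublets early. A real component would then give bright, clean signal with a ratio near one. Nothing here tells us which mechanism applies. The three asymmetric lines show that the cassette permits asymmetry, but their timing could be controlled differently.

The later steps trouble me less. Slow fluorophore maturation would dim the new flagellum, so it would not explain equality. Detergent extraction removes the soluble pool that might mask a difference, and measuring per micrometre accounts for length. A bulky tag might hinder entry into the lumen, but that would more readily give weak or misplaced signal. Measuring 100 cells makes the ratio precise, yet all of them carry the same altered transcript.

So I would not strike off the nine. Many may be ordinary axonemal proteins, and premature loading is only a risk, but I am confident this screen cannot exclude it. Take the three forward, and retag the nine at the N terminus, or by marker-free insertion, so that each keeps its native 3′ untranslated region. Drop from the shortlist those that still label both flagella equally.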